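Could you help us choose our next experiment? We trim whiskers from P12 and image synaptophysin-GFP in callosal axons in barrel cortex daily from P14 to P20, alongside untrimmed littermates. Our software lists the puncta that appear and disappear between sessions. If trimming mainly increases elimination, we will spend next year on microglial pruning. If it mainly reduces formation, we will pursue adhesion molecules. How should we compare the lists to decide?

Hold off on choosing, because those lists mix turnover with relocation. At these ages puncta of all sizes can move, split or merge in minutes. If trimming merely increased mobility, your software would report extra elimination, even with small puncta excluded. Here is my plan.

First, recount the existing stacks in identical volumes with one set of detection parameters. Discard sessions where bone encroaches or mean punctum intensity shifts.

Second, calculate density and its change, 100 × (later − earlier)/earlier. Inspect each field's trajectory, then compare groups with fields nested within mice. This tests whether trimming alters net accumulation.

Third, film both groups at early and late ages, since the artifact is probably worst early. Acquire a volume every 30 seconds for up to 30 minutes, and compare moving fractions, displacements, splits and merges. Evidence on this mobility is sparse, so your own measurements matter.

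A density deficit would still be compatible with either reduced formation or increased elimination. Before committing a year, seek independent evidence, such as a pilot assay of microglial engulfment.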